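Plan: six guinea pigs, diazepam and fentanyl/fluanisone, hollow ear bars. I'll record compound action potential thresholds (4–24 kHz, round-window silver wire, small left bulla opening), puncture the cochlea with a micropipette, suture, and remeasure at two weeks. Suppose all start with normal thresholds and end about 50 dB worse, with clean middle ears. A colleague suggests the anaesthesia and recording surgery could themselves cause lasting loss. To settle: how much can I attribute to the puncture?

A compound action potential threshold is the lowest sound level that produces detectable synchronous firing in the auditory nerve. It depends on sound reaching the cochlea, on working hair cells and nerve fibres, and on the electrode picking up the response. The useful question is what these ears would show at two weeks if the puncture had done nothing.

Anaesthesia and bulla opening can raise thresholds, chiefly by cooling the cochlea or reducing oxygenation. These effects are reversible in a warm, well-ventilated animal, and a wire resting on the round window does not enter the cochlea. Moreover, the normal starting thresholds are themselves recorded after anaesthesia, ear bar insertion, bulla opening and wire placement. The procedure would therefore have to cause no loss at first, then a severe delayed loss in all six animals. The main route to that is infection or effusion, which the clean middle ears argue strongly against. Without a puncture, thresholds should repeat to within roughly 5–10 dB.

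A change in sound delivery or electrode contact at the second session could also imitate loss. However, 50 dB is about a 300-fold change in sound pressure. Ordinary reseating of an ear bar or wire is far too small an effect, and a blocked bar or failed contact would be readily noticed. Puncture, by contrast, can tear the cochlear partition, mix or leak fluids and kill hair cells, which readily produces a loss of this size.

Essentially all of the 50 dB can reasonably be attributed to the puncture and its consequences, allowing roughly 5–10 dB for repeat measurement. Sham animals would measure the small procedural contribution directly, but are unlikely to change that conclusion. The thresholds alone will not identify which cochlear structures were damaged.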